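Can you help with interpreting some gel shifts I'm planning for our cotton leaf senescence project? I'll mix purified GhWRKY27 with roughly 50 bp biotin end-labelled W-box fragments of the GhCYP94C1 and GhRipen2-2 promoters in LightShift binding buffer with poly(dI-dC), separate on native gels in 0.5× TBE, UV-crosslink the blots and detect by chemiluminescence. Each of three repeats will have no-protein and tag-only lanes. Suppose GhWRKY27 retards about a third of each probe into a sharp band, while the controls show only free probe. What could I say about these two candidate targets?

A retarded band that appears only with purified GhWRKY27 indicates a protein–DNA complex. The no-protein lane excludes an oddly migrating form of the probe, and the tag-only lane argues against binding by the tag or by contaminants from a matched purification. Shifting a third of the probe is a substantial signal, although that fraction depends on the concentration of active protein and is not itself an affinity measurement.

One possibility is that the protein holds the biotin rather than the DNA. That would require an interaction stable enough to survive electrophoresis, and a WRKY protein has no expected biotin-binding site, so it is remote. Sequence-independent DNA binding deserves more thought, since most DNA-binding proteins show some at high concentration. Here, however, poly(dI-dC) is normally present in great excess over the probe and absorbs most of that activity. Indiscriminate binding would have to capture a third of the probe despite this competitor, and it tends to give smears, ladders or material in the wells. A single sharp complex between a WRKY protein and a short fragment carrying its family's recognition motif is much more simply explained by W-box binding. Assigning the contact to that motif explicitly would take a probe with a mutated TGAC core, or competition with unlabelled wild-type and mutant fragments.

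The result would support the statement that GhWRKY27 binds directly in vitro to W-box-containing fragments of both the GhCYP94C1 and GhRipen2-2 promoters, most likely through the W-boxes, making both genes credible candidate direct targets. Whether it occupies these promoters in senescing leaves, and whether it activates or represses them, are separate questions for ChIP-qPCR and reporter or expression assays.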